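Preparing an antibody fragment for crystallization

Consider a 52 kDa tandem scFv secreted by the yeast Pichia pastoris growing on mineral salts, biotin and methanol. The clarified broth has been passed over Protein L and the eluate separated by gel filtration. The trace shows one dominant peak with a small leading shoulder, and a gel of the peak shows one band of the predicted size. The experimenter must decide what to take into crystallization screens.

Pool the center of the main peak, omit the shoulder, and concentrate the protein for screening. The trace and gel can be read at face value here. They deserve more suspicion when a fragment comes from bovine plasma or serum, which can contribute IgG, albumin complexes and monomer-sized kappa chains to a Protein L eluate. In that setting, Protein G is used to trap the IgG while the fragment flows past. Yeast grown on mineral medium encounter no bovine protein and make no immunoglobulin of their own, so ordinary capture and gel filtration suffice.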